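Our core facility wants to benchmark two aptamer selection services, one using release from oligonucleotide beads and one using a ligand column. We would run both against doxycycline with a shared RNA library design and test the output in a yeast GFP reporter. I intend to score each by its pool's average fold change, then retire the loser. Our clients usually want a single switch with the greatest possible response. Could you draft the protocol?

Your score is an average, but your clients want the best single clone. Those can rank the methods in opposite orders. For at least one doxycycline library in yeast, capture wins easily on the number of switches, typically around threefold, while an almost inactive late column pool holds a rare switch of about sevenfold. That RNA hybridises poorly to the capture oligonucleotide, which probably accounts for capture missing it.

1. Test your beads. Label a known aptamer that has your docking sequence paired within its fold and an RNA that captures well. Load equal amounts on separate portions and compare retention. Much lower loading of the former reveals a bias against such folds, though it cannot tell you whether a strong regulator is present.
2. Run seven capture rounds and ten column rounds. Give the column 1.2×10^16 molecules, about 2,000 times the capture input.
3. For each column round, pre-clear on blank resin and wash with 12 to 18 column volumes. Elute with 500 µM doxycycline, switching to 50 µM for round ten. Counter-select with 500 µM kanamycin A before elution in three later rounds.
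4. Presort the yeast for expression without ligand. Assay about 100 clones each from capture rounds 5 and 7 and column rounds 6, 8 and 10, whatever the pool averages show. Earlier column pools may give you nothing.
5. Retest and sequence the hits, because many capture clones can be copies of one sequence. Report hit rate, number of distinct switches and best confirmed fold change separately.
6. Include a capture arm with as much RNA and screening as the combined approach. Whether adding a column beats that is still unsettled, and this arm tests it for your library.

Compare untuned hits first, then vary the closing stems of the winners. Make capture your standard service, and keep the column for clients needing maximum regulation if your beads load the folded control poorly.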